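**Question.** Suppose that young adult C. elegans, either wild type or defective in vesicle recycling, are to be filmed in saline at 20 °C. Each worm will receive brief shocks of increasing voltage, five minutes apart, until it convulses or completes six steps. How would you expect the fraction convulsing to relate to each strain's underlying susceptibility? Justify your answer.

**Model answer.** Stimulus strength rises together with the number of previous stimuli. Prior exposure often dulls a response, so a negative reading becomes ambiguous. Cells under long, mild stress, for example, can show normal stress markers, possibly because they have adapted.

Here the early shocks supply the mild exposure. If they dull the response, the fraction convulsing will understate susceptibility, perhaps more in the mutant.

In Drosophila, trains too weak to cause seizures can apparently suppress later ones despite five-minute rests, to a degree that depends on genotype. Non-responders therefore need not have high thresholds. Worms may differ, so I would randomly assign separate animals of each strain to a ladder beginning well above the typical threshold and ending at the same voltage. With fixed thresholds, both schedules should give the same fraction convulsing. Fewer convulsions after the low start would suggest protection.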